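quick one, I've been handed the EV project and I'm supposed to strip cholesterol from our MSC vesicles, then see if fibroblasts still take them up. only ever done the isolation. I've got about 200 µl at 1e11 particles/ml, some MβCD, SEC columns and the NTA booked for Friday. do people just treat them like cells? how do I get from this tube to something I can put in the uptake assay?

The chemistry is the same as for cells, but go gentler, and remove the MβCD afterwards or it will deplete the fibroblasts and inhibit uptake by itself. I'd label, treat, run SEC, then count. You have 2e10 particles and could easily lose half, so stick to two conditions this time.

Keep 10 µl as a reference and label the rest as one batch, for example with 20 to 40 µM CFSE for one to two hours at 37 °C. Avoid PKH and DiI, which form particles of their own and depend on the membrane you're altering. Split in two, and give one half fresh MβCD in PBS to 2.5 mM final and the other PBS alone. Incubate for 30 minutes at 37 °C, alongside a blank containing dye and MβCD but no EVs. That dose is a starting point, as preps vary.

Run each straight through SEC, pooling only the early EV fractions. Use a column meant for 100 to 150 µl if you can, or reconcentrate on a 100 kDa spin filter. Do this on Thursday and keep them at 4 °C in low-bind tubes, with fibroblasts seeded for Friday.

On the NTA, start around 1:500 for the reference and 1:20 for the eluates. Check cholesterol per particle with Amplex Red, since NTA can't show depletion, and compare fluorescence per particle, since leaked dye would look like reduced uptake. If counts collapse or size jumps relative to the control, drop to 1 mM next time. If cholesterol barely moves, still run the uptake before trying 5 to 10 mM, since MβCD can also remove phosphatidylcholine and sphingolipids.

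Dose equal particle numbers, starting around 1e4 per cell in a 96-well plate for four hours in EV-depleted medium, then wash, trypsinise and read by flow. Include a 4 °C binding control, the blank alone for free dye, and control EVs plus blank for MβCD carryover. If uptake falls, add a rescue with cholesterol-loaded MβCD on the next prep. Your EVs may or may not lose those other lipids, so check by mass spectrometry before crediting cholesterol, as adding it could just compensate for their loss.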